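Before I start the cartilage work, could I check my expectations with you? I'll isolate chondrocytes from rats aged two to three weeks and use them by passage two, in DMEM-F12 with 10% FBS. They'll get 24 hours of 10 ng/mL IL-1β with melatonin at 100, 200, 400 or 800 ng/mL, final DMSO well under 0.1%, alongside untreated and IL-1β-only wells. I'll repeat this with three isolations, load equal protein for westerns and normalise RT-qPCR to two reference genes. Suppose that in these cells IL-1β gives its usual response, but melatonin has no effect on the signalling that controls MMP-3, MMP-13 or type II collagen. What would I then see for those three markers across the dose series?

If I imagine ending up with a false melatonin effect despite good controls, I first suspect something that rises with dose. DMSO could do so, and the IL-1β-only wells would not reveal it unless they were vehicle-matched. But well under 0.1% is unlikely to shift a strong cytokine response appreciably. Toxicity also seems improbable, since these doses are only about 0.4–3.4 µM melatonin, and equal protein loading and two reference genes would absorb modest differences in cell number.

Next I wonder about dedifferentiation, which could lower type II collagen while the reference genes looked fine. It would have to remove most baseline expression to hide the response. Chondrocytes from young rats generally retain plenty by passage two, and any drift is shared across wells from the same isolation, so it would not create a dose trend.

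Finally, the MMPs are secreted, so lysate westerns capture only part of their production, and existing collagen protein turns over slowly. That could make the protein changes smaller than the transcript changes at 24 hours, but equally so at every dose.

I would therefore expect IL-1β to raise MMP-3 and MMP-13 markedly and lower type II collagen relative to untreated cells. All four melatonin groups should sit at about the IL-1β-only level, with MMPs still high, collagen still low and no consistent dose trend across the three isolations. That flat pattern should appear in both RT-qPCR and westerns, with the collagen decrease probably clearer in the mRNA.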